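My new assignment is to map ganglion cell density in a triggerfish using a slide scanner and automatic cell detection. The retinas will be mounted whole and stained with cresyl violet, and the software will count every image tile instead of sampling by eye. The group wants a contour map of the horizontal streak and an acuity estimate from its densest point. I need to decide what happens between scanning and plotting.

Scanning every tile does nothing for cells too pale to detect. The software will return a low number, and that number won't tell me how many it missed. Losing half at the peak would take about 30% off acuity, which follows the square root of density.

In Picasso triggerfish, vitreous can cling along the central meridian, and mounts with remnants can stain too weakly to count. I should look for the same here. Before running detection, I'll outline remnants on the overview image and compare staining along the meridian and at the expected peak with the periphery. I'll mask faint tiles as missing. Good detection at the edges won't vouch for the streak.

If leftover vitreous is blocking the stain, as seems likely where the two coincide, a more thoroughly cleared retina should do better. I'll try that first and reserve spares. If the streak still looks broken in clean, evenly stained tissue, I'll check whether large tiles blur the peak or the software merges crowded cells before considering the gaps real.

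Only scans with even staining across the streak and peak will go into the map and acuity estimate.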